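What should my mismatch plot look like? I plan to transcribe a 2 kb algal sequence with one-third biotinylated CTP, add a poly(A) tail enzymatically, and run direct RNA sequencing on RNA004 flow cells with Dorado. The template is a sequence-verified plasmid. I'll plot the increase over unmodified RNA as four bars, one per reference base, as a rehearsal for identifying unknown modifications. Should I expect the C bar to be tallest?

Template mutations are the familiar worry with mismatch counts, but your verified plasmid takes care of them.

Look instead at what the bars record, which is the identity of each wrongly read letter. When every reading draws on a run of letters, altering one disturbs the evidence for several. The resulting failures probably favour whichever letter the reader was least sure of, so the tallest bar may just mark its weak spot.

With the older R9.4.1 pores and Guppy, the weak spot is U, and biotinylated cytidine raises pooled mismatches more at U than at C. Your pore also senses several nucleotides together, but both it and your caller are different, so I can't tell you which bar will win. There is good reason to suspect that it may not be C. With an unknown sample, that would lead you to name an unmodified base.

Use the rehearsal to settle this for your setup. Make several independent unmodified preparations, calculate an error rate for every position, and subtract each position's control value from its value in the modified sample. Sort the differences and count the bases in the upper and lower 5%. If the method transfers, C should be commoner in the upper group than in either the lower group or the whole sequence, whatever the four bars show. Check that the excess persists at other cutoffs and is absent between controls before you apply the ranking to unknowns.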